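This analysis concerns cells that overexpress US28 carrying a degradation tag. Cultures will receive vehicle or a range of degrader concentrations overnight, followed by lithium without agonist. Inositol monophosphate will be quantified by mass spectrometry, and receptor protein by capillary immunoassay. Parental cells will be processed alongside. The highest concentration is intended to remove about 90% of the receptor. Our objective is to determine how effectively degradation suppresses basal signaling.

Because US28 is both overexpressed and highly active without ligand, much of it is probably surplus to the pathway's capacity. We will therefore anticipate about half the signal at 90% degradation, where proportional scaling would predict a tenth. This expectation is provisional and will be checked across the concentration range.

Remaining activity will be calculated as (degrader − parental)/(vehicle − parental) and plotted against measured receptor abundance. Suppression will be reported from that curve. Samples below the immunoassay's detection limit will not be classified as inactive, since undetectable receptor can still signal substantially.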